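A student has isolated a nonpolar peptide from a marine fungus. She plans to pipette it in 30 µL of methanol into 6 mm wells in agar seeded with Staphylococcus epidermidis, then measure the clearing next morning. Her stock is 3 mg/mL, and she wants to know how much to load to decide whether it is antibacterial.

The natural first choice is undiluted stock, and diffusion theory seems to agree. Concentration at distance x falls roughly as M exp(−x²/4Dt), where M is dose, D is diffusivity and t is time. Setting this proportional to the inhibitory threshold gives x² = a + b ln M, with b positive. Limited solubility caps the source concentration, so the curve should eventually flatten.

Both predictions assume that adding peptide never reduces delivery or susceptibility. Yet a hydrophobic peptide's zone can disappear at ten times its optimum dose. Saturation alone cannot do that, because a saturated well keeps releasing compound. Once the assumption fails, a blank at 90 µg cannot rule out inhibition below it.

It follows that she must search for two boundaries. She should load 0.05, 0.5, 5, 45 and 90 µg, each in 30 µL, then refine twofold around the peak and edges. She should confirm upper blanks beside an active dilution and report both boundaries and the optimum. This unexplained behavior is sparsely documented, and those plates will show whether it applies.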